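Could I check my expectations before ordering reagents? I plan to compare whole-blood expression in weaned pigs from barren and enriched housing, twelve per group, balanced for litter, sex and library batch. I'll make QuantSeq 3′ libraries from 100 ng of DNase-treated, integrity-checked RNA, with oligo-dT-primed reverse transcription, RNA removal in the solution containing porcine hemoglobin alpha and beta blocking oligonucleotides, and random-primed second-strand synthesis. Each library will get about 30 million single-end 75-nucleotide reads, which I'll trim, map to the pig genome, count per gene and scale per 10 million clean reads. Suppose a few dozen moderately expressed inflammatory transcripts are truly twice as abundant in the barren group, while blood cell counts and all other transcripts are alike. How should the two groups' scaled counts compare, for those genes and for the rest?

QuantSeq counts fragments near each transcript's 3′ end, and the blockers bind globin first-strand cDNA to stop it becoming amplifiable library, freeing reads for other genes. Could they catch other cDNAs too? That would need a close sequence match near the 3′ end, so few genes are candidates. Any affected gene would also lose about the same fraction in both groups, preserving its ratio unless it were almost eliminated.

So expect the inflammatory genes to be about twofold higher in barren pigs, and the rest to be about equal, with ordinary scatter. A few dozen moderately expressed transcripts take too small a share of reads to shift the scaling appreciably.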